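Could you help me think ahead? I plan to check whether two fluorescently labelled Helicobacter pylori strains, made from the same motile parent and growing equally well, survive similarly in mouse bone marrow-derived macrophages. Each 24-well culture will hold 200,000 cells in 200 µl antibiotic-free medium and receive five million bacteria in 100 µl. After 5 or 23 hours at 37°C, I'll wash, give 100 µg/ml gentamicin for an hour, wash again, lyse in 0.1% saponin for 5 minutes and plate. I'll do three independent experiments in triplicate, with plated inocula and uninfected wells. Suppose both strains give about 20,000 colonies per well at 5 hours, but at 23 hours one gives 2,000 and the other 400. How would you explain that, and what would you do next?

I first wonder whether the strains contact the macrophages equally, since nothing spins them down. But they share a motile parent and give matching five-hour counts, so a fivefold contact difference seems unlikely.

Gentamicin protection was developed with robust enteric bacteria, and assumes that living cells form colonies. Stressed H. pylori can become coccoid and unculturable, so I would describe the result as culturable survival. Both strains get identical handling, so this limits the wording without removing the difference.

I also notice that extracellular bacteria remain until the final hour, so continuing uptake could contribute to the late counts. To explain the gap, one strain would have to persist much better in the medium, which equal growth makes less likely but doesn't exclude.

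My likeliest reading is that one strain survives about fivefold worse with macrophages, with late counts at 2% versus 10% of the early ones. I would suspect a stress-dependent cost of its label or insertion, or a change acquired during cloning. Next I would compare the unlabelled parent and independent clones of each strain, removing extracellular bacteria early and including macrophage-free wells. Until then, I wouldn't treat the strains as interchangeable.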